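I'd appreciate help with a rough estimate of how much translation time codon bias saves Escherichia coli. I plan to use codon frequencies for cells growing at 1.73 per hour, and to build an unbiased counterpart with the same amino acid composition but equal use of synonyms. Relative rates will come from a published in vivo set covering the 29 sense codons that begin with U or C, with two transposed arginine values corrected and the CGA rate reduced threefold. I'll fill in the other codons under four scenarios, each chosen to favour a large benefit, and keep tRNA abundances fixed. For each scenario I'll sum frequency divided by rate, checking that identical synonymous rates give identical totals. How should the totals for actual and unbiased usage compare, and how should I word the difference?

Your sum of frequency divided by rate is proportional to mean time per codon, which is the right quantity to compare. With amino acid composition fixed, any difference comes from shifting usage among synonyms. Fast-growing E. coli generally favours codons read by abundant tRNAs, while equal usage gives much more weight to slow, rare ones such as CGA. A few common codons may be slower than their synonyms, but they are unlikely to reverse the total.

One concern is that the slowest rates dominate a sum of reciprocals. Cutting the CGA rate threefold triples its contribution, and equal usage assigns it a sixth of all arginines, or roughly 1% of codons. If it takes ten to twenty times as long as an average codon, it alone adds roughly 10 to 20% to the baseline time. That affects the size of the benefit, as do the 32 rates you fill in, so show CGA's contribution separately. Both choices suit a deliberately generous estimate.

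The other concern is what the rates measure. If they describe tRNA selection, they omit steps such as translocation that add similar time to both totals, so the percentage saving in full elongation would be smaller. Fixing the tRNA pool also penalises the unbiased counterpart, which could otherwise adapt. Both effects favour a large benefit, consistent with your aim.

Expect actual usage to give the smaller total in all four scenarios, probably by tens of percent as a rough guide. Calling the totals A for actual and U for unbiased, the fraction of time saved is 1 − A/U, while the speed gain is U/A − 1. A ratio U/A of 1.5 therefore means 33% less time, or 50% faster. I would write: "With tRNA abundances fixed and assumptions favouring a large benefit, actual codon usage reduces modelled translation time by X to Y% relative to equal synonym use." Present Y as a generous upper estimate within this model.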